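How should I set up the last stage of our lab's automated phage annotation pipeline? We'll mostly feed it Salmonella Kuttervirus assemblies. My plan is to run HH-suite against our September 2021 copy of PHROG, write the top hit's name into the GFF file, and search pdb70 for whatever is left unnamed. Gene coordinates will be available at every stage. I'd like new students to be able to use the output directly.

Add a review stage that counts normally single roles and flags duplicates, and run pdb70 on every profile. As designed, your pipeline would copy a family's naming error into each genome without ever testing it, and stricter score cutoffs would not help, since they only test similarity.

You have a specific reason to do this. In that release, Kuttervirus phrog_800 comes out as an extra "terminase small subunit", probably incorrectly. It is remote from the terminase pair, adjoins predicted nucleotide metabolism genes and resembles structurally characterized deoxynucleoside kinases.

For each flag, print the neighboring genes and the first pdb70 hit with probability over 80% and E-value under 1e-3, including its coverage. Have a person decide. A broad match and neighbors that agree on another function justify a putative new name, provided another gene holds the original role. Support for the existing name means keeping it. Conflicting, missing or small-domain evidence means "uncertain".

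Let uncontradicted names pass through. For phrog_800 in that arrangement, output "putative deoxynucleoside kinase", with the original name, release and evidence stored as GFF attributes.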